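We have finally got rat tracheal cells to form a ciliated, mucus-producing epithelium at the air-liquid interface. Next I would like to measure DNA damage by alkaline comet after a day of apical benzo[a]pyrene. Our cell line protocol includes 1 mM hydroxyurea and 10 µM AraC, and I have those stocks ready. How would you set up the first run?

Titrate the inhibitors downward first. They reveal adducts by stalling repair, but your concentrations raise background in differentiated human bronchial cultures, leaving less room for a response. Slow division is no reason to add more.

Center on 0.25 mM hydroxyurea with 2.5 µM AraC, supplied basally throughout exposure. Also test zero, half, double and quadruple that pair, each with vehicle and about 0.57 µg/cm² benzo[a]pyrene. Keep a noncytotoxic pair that reveals damage without pushing controls beyond 20–30% tail DNA. These starting values come from limited human work, so let your rat pilot decide.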